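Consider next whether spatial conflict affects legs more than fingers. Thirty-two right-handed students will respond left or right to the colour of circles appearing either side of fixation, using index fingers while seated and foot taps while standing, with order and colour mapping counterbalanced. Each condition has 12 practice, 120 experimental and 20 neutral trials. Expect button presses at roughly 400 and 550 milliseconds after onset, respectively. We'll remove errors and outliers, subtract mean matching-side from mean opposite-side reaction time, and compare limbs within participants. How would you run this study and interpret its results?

We first need to ask whether a millisecond of interference means the same thing at both speeds. Foot responses take nearly 40% longer. If conflict lengthened every response by 7%, we would find 28 milliseconds for fingers and about 39 for feet. With 32 participants, that gap could be statistically significant despite identical proportional susceptibility, and it is about the size of the limb difference we might hope to find. Counterbalancing does nothing to remove it.

We cannot assume that dividing by reaction time settles the matter, either. Some of the extra 150 milliseconds is nerve conduction and movement, which need not add interference, and this kind of spatial effect often shrinks in slower responses.

We would therefore run the counterbalanced sessions but specify three analyses beforehand: the raw difference, that difference relative to each limb's neutral reaction time, and interference plotted across reaction-time quantiles, comparing limbs where their speeds overlap. Recording movement onset would help separate selecting a response from executing it. We would also test both limbs in the same posture, since otherwise any difference could belong to standing.

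If feet show more interference proportionally and at comparable speeds, with no offsetting advantage in errors, we can conclude that they are more susceptible. A larger millisecond difference alone would not establish that.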